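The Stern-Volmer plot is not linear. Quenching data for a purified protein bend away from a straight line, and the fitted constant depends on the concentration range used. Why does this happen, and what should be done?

A curved plot usually means that there is more than one quenching mechanism or more than one class of tryptophan, so no single constant describes it. The direction of the bend tells you which.

Downward curvature usually means that exposed tryptophans are quenched first, leaving buried ones emitting. Fit the untransformed intensities for an accessible fraction and its quenching constant. Even a single tryptophan can behave this way if the protein has several conformations. Before concluding that, check that a tryptophan-free variant gives negligible emission under the same conditions. Occasionally a tyrosine ionizes near pH 8, and the resulting tyrosinate absorbs at 295 nm and emits near 340 nm, mimicking a second class of tryptophan.

Upward curvature usually means static quenching on top of collisional quenching, which is common with acrylamide. Fit F0/F = (1 + Ksv[Q])exp(V[Q]), where V is the static term. First, though, correct for absorption by the quencher, which bends the plot the same way. In a 1 cm cell, multiply each intensity by 10^((Aex + Aem)/2), using the absorbances at both wavelengths.

For the repeat, excite at 295 nm, keep protein absorbance below 0.1, and collect 12 to 15 points up to about 0.5 M, correcting for blanks and dilution. With iodide, hold ionic strength constant with KCl and add 0.1 mM thiosulfate to the stock. A red shift during the titration warns of unfolding.

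If the mechanism remains unclear, measure lifetimes, which only collisional quenching shortens. Otherwise, report the initial slope as an apparent constant and state the range used.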